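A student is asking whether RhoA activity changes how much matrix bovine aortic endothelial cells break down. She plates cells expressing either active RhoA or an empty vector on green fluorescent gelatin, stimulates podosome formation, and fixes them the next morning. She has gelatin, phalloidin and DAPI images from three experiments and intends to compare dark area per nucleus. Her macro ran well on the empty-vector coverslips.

**1. What should she look at before running the macro on everything?**

She should view unprocessed gelatin beside phalloidin in both groups. RhoA increases contractility, so these cells may rip a coating that survives under controls. The macro would score bare glass as digestion, potentially turning a decrease into an apparent increase.

**2. How should she score the images?**

With group labels hidden, she outlines sharp gaps adjoining bright, crumpled gelatin. She omits these gaps and folds from both the background estimate and the degradation mask. She then applies one threshold and divides digested area by nuclei in the same usable regions. She also reports the percentage of cells with podosomes over dark spots, torn area, the fraction of cells excluded, and results with and without exclusion.

**3. How far can she trust that sorting?**

The visual criteria are sensible but unvalidated. She can test them with the metalloprotease inhibitor GM6001, which should suppress most digestion while leaving rips. If the two remain inseparable in a group, she reports it as unquantifiable.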